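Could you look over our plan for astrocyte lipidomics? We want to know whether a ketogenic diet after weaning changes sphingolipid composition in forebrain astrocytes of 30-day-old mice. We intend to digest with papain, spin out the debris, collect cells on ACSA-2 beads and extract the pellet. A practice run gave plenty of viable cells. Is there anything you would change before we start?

Yes, take out O4-positive cells first. Debris removal leaves these sphingolipid-rich oligodendroglia behind, and they could form a third of your selected cells, against roughly 60% astrocytes.

Block Fc receptors, incubate cold with anti-O4 beads for 15 minutes, wash, and load a column on the magnet. Collect the unbound cells, including washes, and only then begin ACSA-2 labelling. Budget for approximately 85% astrocytes and 6% residual O4-positive cells. Those estimates are provisional, so try one digest with and without depletion, then stain for both markers in each diet group.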